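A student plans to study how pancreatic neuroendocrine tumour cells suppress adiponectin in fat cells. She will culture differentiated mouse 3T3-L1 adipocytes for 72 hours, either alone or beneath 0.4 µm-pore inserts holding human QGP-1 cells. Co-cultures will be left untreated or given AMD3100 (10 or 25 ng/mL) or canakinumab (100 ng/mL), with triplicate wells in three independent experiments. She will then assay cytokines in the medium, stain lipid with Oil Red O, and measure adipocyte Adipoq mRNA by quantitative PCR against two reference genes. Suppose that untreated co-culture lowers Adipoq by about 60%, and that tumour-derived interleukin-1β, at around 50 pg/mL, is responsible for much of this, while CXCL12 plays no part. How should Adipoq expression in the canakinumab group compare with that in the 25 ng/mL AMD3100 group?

Canakinumab binds human interleukin-1β tightly, and 100 ng/mL is roughly 0.7 nM against 3 pM cytokine, an excess of about 200-fold. AMD3100 blocks the CXCL12 receptor CXCR4, and CXCL12 plays no part here.

Could either drug restore Adipoq simply by killing tumour cells? That would require substantial cell loss. However, 25 ng/mL AMD3100 is only about 50 nM, far below the micromolar concentrations that cells routinely tolerate, and a subnanomolar antibody against a soluble cytokine is unlikely to be toxic.

Adipoq should therefore be clearly higher with canakinumab, recovering much of the way towards the adipocyte-only level, while the AMD3100 group stays near 40% of that level, like untreated co-culture.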